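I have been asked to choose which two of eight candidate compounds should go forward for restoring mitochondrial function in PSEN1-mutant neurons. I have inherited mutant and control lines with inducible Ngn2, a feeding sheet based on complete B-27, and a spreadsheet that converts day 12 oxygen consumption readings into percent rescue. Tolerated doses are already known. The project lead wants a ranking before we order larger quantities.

My ranking depends on there being a deficit to rescue. Percent rescue is 100 × (treated mutant − vehicle mutant)/(vehicle control − vehicle mutant). The antioxidants in complete B-27 may keep mutant spare capacity looking normal, pushing that denominator towards zero. I would then be ranking noise, so I must establish the gap first.

I will give five days of doxycycline and then transfer every line to my primary medium, Neurobasal Plus with 2% B-27 minus antioxidants. It also needs 1% CultureOne, 1% GlutaMAX, BDNF and GDNF at 20 ng/mL each, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. I will change it every three days. Should controls suffer, all lines get the same shorter withdrawal.

Not every lab sees this effect, and the antioxidant explanation is unproven. My pilot will therefore include complete B-27 wells and show me whether the gap comfortably exceeds the variation between batches.

I will read that pilot on days 12 and 20. Our Ngn2-only cells may not separate until day 20, so that is what I will budget for. A day 12 screen would probably need miR-9/9* and miR-124 co-induction, without protective Bcl-xL in the construct.

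The assay medium gets 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. After baseline, I will add 1 µM oligomycin, FCCP titrated around 0.5 µM, then 0.5 µM rotenone and antimycin A. The value entering the spreadsheet is (FCCP rate − final rate)/(last baseline rate − final rate).

Once the gap reproduces, I can test compounds against vehicle and rank them. I will inspect nuclei, maturation markers and the CellROX-positive fraction, and make sure no winner merely lowers basal respiration. My recommendation will specify rescue under reduced antioxidant support. If no gap emerges, I will explain that this assay cannot rank the compounds.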